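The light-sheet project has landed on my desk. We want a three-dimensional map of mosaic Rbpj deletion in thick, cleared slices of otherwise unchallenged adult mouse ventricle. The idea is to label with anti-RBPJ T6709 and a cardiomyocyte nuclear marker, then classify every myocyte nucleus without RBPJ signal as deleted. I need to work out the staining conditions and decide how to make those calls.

Most people would start by optimizing penetration, but even thin sections of resting heart can be almost blank with T6709 while containing RBPJ. Injury strengthens that signal, presumably through recognition of Notch-activated RBPJ, without much altering total staining. I could end up calling intact cells deleted. Since outcomes differ from lab to lab, I'll compare it with Cell Signaling's total-RBPJ rabbit monoclonal in our own cleared resting slices. The rabbit antibody is my first candidate, and I'll map with it once it labels undeleted nuclei at every depth and leaves known knockout cells dark.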